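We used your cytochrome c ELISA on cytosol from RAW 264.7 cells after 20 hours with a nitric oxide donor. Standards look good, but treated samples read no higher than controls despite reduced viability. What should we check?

Most likely, 20 hours is too late. Once dying cells lose membrane integrity, cytochrome c escapes into the medium, and washing removes detached cells, leaving you to assay the survivors. Try 4, 8, 12 and 20 hours, pooling floating and attached cells (300 × g, 5 minutes). Assay the cleared medium too, against a medium blank, and measure LDH to pick a time before the cells leak.

Next, check whether your controls are artificially high. Freezing cells before fractionation or homogenising too hard releases cytochrome c from healthy mitochondria. Use fresh cells and the lowest digitonin concentration that releases LDH, testing roughly 50 to 200 µg/mL for 5 minutes on ice. Untreated cells should keep nearly all their cytochrome c in the pellet.

Good standards also don't exclude sample interference, so check mouse reactivity, run a dilution series and spike standard into treated cytosol, looking for 80 to 120% recovery.

The quickest way to distinguish these is to assay cytosol, lysed pellet and medium together, including a positive control such as 1 µM staurosporine for 4 to 6 hours. A depleted pellet with signal in the medium usually points to leakage. If the pellet is depleted but cytosol and LDH stay low, export in microvesicles is possible, though uncertain in RAW cells. To check, spin the cleared medium at 10,000 × g for 30 minutes, then lyse and assay the vesicle pellet. If only staurosporine gives release at any time, your donor may be causing necrosis or just suppressing an MTT readout. Lower the dose and check caspase-3 cleavage.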